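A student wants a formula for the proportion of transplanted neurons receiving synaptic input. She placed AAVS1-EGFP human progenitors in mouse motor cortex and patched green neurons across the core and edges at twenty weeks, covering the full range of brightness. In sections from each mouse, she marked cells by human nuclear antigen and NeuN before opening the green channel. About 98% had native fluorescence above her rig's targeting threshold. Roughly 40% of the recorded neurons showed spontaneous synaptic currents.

Begin with the way a neuron comes to be recorded. It must first be seen, and then it is tested for currents. This causes trouble when a reporter is silenced during differentiation, because a sizable unseen population may contain the more mature, connected cells. We can work out how much room her experiment leaves for such a population.

1. Let the graft contain N human neurons, of which a fraction f can be seen at the rig. There are then Nf visible neurons and N(1 − f) invisible ones.

2. Let v and u be the proportions with input in those two groups. The number with input is Nfv + N(1 − f)u.

3. Divide by N to obtain the overall proportion, p = fv + (1 − f)u.

4. Her recordings estimate v. Although u is unknown, it must lie between zero and one, so p lies between fv and fv + 1 − f. The width of this interval is 1 − f.

5. Her sections supply f. She identified the neurons before looking at EGFP and judged their native signal against the threshold used for patching, so 0.98 is the appropriate value.

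6. Substitute the numbers. The lower limit is 0.98 × 0.40 = 0.392, and the upper limit is 0.392 + 0.02 = 0.412.

Whatever the invisible neurons are doing, they can move the answer by only about one percentage point. That is much smaller than the sampling error of an ordinary patching experiment. The reporter has stayed on in these grafts, and the usual estimate, p ≈ v, is sound.

She should therefore divide neurons with currents by neurons recorded in each mouse, then summarize across mice with a confidence interval. She can report that roughly 40% of grafted neurons showed spontaneous synaptic input, without a correction or any further recordings.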